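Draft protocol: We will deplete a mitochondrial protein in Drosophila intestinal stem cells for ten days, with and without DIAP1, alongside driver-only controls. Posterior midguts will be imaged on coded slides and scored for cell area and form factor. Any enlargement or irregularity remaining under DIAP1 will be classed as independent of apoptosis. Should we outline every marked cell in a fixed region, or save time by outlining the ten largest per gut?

Comments: Observer bias is the familiar objection, but the coded slides deal with it. More troubling is that groups will be compared on one index while possibly differing in another quantity that drives it. The index then sorts them by that quantity. In tumour spheroids, for instance, total fluorescence from a supposed stress dye, LysoTracker Deep Red, mainly reports how much living tissue there is.

In these stem cells, convolution increases with area regardless of genotype, and DIAP1 alone can increase area, though the reason is unknown. Even a complete rescue could leave large, ragged cells, which this draft would class as independent of apoptosis. Taking the ten largest would also risk leaving no comparable sizes between groups. Revise as follows.

1. Add an age-matched DIAP1-only group, and confirm that DIAP1 reduces stem cell loss under knockdown.
2. Outline every marked cell in the region.
3. Judge persistent enlargement against DIAP1 alone. If both DIAP1 groups are equally enlarged, record the result as inconclusive.
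4. Plot form factor against area, select a range shared by the genotypes, and report how many cells fall within it.
5. Using gut medians from that range, compare knockdown plus DIAP1 with DIAP1 alone for persistence, and with knockdown alone for rescue.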